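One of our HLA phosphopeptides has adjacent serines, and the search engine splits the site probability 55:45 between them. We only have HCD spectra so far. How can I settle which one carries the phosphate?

The most convincing way is to have both positional isomers synthesised and compare them with your peptide. A 55:45 split means either that the distinguishing fragments are missing or that both forms are present.

First, inspect the spectra you have. Only the b and y ions from cleavage between the two serines distinguish the sites, so look for those with the phosphate intact. Ions that have lost 98 Da are weak evidence, because water loss from an unphosphorylated fragment gives the same mass.

Order the isomers with a heavy-labelled residue and run each alone to establish its retention time and spectrum. Then spike them separately into your sample at roughly the endogenous level, using a shallow gradient and targeted HCD at collision energies of about 22, 27 and 32. The right isomer should co-elute exactly and match in fragment intensities. Run the standards alone first to check for light contamination, too.

If they neither separate nor fragment differently, try targeted EThcD, which preserves the phosphate and often supplies the missing c and z ions. It works best on triply charged precursors, so doubly charged HLA peptides may need longer injection times.

Two endogenous peaks, or convincing ions for both sites, would suggest a mixture. Until it is resolved, report the site as ambiguous.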